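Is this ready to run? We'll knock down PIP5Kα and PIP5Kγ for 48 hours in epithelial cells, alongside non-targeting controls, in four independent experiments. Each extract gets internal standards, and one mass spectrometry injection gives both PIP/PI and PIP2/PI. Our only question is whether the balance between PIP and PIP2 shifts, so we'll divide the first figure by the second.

You are scaling to something that the treatment could alter, and a dwindling reference inflates whatever is measured against it. Prolonged treatment with some AKT inhibitors, for instance, can deplete that kinase and so exaggerate its phosphorylated-to-total ratio. Your knockdown can likewise lower PI in viable cells, concealing a PIP2 loss and making PIP seem to accumulate.

To mislead you, though, PI has to survive into the final number. A claim that PIP2 abundance is maintained would need proof of stable PI, and possibly a move to acute inhibition. In your calculation, the same PI value appears above and below the line and cancels, however far it falls.

Run it as planned. Calculate PIP/PIP2 for each extract, compare knockdown with control within each experiment, and report the result as the balance between those two lipids.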